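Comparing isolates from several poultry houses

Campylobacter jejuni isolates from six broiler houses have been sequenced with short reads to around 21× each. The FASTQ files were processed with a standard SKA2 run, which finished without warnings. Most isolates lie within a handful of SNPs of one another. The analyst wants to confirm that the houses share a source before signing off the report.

Reset the minimum k-mer count from the data. Run `ska cov` at the build's k, making sure to include the lowest-depth samples, and find the valley between the error and coverage peaks. Rebuild from the FASTQ files with `--min-count` set there, typically 3 at this depth, and regenerate the distances.

With coverage this thin, the default of 5 silently rejects genuine sequence and can hide a majority of SNPs. Tuning leaves only about one in ten undetected. If the cluster loosens, reconsider the shared source, and settle borderline pairs by read mapping.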